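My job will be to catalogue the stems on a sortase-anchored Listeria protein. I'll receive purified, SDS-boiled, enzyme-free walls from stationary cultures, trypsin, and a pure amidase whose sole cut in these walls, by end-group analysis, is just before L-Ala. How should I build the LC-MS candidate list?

Any list will turn single values into identities, which fails when an unlisted species shares a listed value. Certain divalent lanthanide complexes get called oxidized because their X-ray absorption peaks nearly coincide with the trivalent ones. Likewise, intact C. difficile treated with CD27L can yield stems starting at D-Glu and ending in alanine, which pass for ordinary tripeptides.

That takes an unexpected cut, from either a poorly characterized lysin or the cells' hydrolases. My enzyme's cut is chemically established on this very material, and the walls bring no enzymes along.

So I'll derive candidates from the known specificity. Stems start at L-Ala and attach to the peptide ending at the motif threonine, adding 372.164 Da for the unmodified tripeptide and 443.202 Da for the tetrapeptide, with the usual amidated and cross-linked variants.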